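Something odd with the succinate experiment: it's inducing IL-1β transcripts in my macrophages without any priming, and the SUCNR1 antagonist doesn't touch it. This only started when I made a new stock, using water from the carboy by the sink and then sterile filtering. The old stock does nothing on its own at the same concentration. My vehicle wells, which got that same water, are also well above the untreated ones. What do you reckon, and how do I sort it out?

It's almost certainly endotoxin from the carboy water, since the vehicle alone induces IL-1β. LPS passes through sterile filters and signals through TLR4, so a SUCNR1 antagonist wouldn't block it.

- Remake the stock from unopened powder with certified endotoxin-free water and pyrogen-free plastics, and check the pH. Ordinary autoclaving won't rescue the contaminated one.
- Compare untreated cells, both waters, and the old, suspect and remade stocks by qPCR at four hours. Only the carboy water and suspect stock should induce.
- For confirmation, run an LAL assay or add 10 µg/mL polymyxin B. Incomplete blocking could mean other bacterial products are present.

If the remade stock still induces, test the powder and filters. Set aside the affected runs, and replace anything else made from that carboy.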